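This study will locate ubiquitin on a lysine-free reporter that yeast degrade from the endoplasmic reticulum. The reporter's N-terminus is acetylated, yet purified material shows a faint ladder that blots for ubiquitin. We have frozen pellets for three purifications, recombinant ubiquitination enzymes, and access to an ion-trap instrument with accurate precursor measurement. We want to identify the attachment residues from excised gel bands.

The likely acceptors are cysteine, serine and threonine. We will search all three, because abundant thioester and oxyester conjugates can both retain identifiable diglycine through boiling, electrophoresis and in-gel digestion. That evidence comes from one purified enzyme, with recovery unmeasured, so we will check our own workflow first.

**Standards.** We will charge an E2 and its active-site serine mutant using E1, ubiquitin and magnesium ATP (30 minutes, 37 °C, pH 7.5), alongside no-ATP controls.

**Preparation.** Routine boiling could strip too much from our faint ladder, so we will denature in SDS at room temperature, omitting thiol reductants and iodoacetamide. Standards and reporter will receive identical overnight trypsin digests.

**Identification.** We will allow +114.0429 Da on Lys, Cys, Ser and Thr, including charges three and four. Assignments require accurate precursors, site-distinguishing fragments and absence from unmodified controls.

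**Negative results.** Failed standards will prompt troubleshooting. If only the reporter fails, alkaline loss remains possible. We will then try Arg-C Ultra and Lys-C (3 hours, pH 5, 37 °C), comparing digests on the standards because diglycine recovery under these conditions is untested. Undetected sites will be reported as unresolved.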